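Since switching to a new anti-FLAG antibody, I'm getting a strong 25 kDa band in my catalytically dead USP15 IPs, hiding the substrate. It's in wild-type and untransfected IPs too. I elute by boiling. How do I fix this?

That band is almost certainly antibody light chain, since it appears in untransfected IPs too. Boiling releases it from the beads, and the new antibody probably either sheds more or is better recognised by your secondary. I'd switch to peptide elution, which leaves most of the antibody behind.

1. After washing, add two bead volumes of 3xFLAG peptide at 150 to 300 µg/mL in TBS.
2. Mix gently for 30 minutes at 4 °C, collect the supernatant, then repeat and pool.
3. Pass the eluate through an empty spin column before adding sample buffer, because even a few stray beads will bring the band back.
4. Boil the leftover beads separately and run them alongside to check how much USP15 stayed behind.

If the new antibody releases poorly with peptide, use 0.1 M glycine at pH 2.5 to 3 for five minutes, and neutralise immediately with a tenth of a volume of 1 M Tris, pH 8.

For a western blot, changing the detection may be enough, and would rescue any samples you've already boiled. Use a substrate antibody from a different host species with a cross-adsorbed secondary, or a heavy-chain (Fc) specific secondary. If you also want to see ubiquitylated forms, a conformation-specific secondary such as TrueBlot or VeriBlot is better because it suppresses the 50 kDa heavy chain signal too, provided the samples are fully reduced.

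Include a mock IP with antibody and beads but no lysate in the next run. A band there confirms that it comes from the reagents. If beads without antibody give it too, suspect shed protein G, which gentle elution should also fix.

Should light chain persist, go back to the old antibody or use an anti-FLAG nanobody resin, which has no light chain.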